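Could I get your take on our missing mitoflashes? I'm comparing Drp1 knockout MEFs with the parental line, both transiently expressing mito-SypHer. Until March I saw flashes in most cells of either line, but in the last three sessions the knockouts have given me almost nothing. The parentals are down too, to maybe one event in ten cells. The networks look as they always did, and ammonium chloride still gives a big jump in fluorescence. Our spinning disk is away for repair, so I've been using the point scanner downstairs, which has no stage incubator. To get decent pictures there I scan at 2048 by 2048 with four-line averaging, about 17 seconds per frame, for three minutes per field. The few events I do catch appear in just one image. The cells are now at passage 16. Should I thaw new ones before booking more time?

I wouldn't thaw yet. Both lines dropped after the microscope changed, and the ammonium chloride response shows that the sensor works. I'd suspect these causes, in order:

1. You are scanning too slowly. Flashes last roughly ten seconds, so at 17 seconds per frame you miss many and catch the rest only once. Use 512 by 512 without averaging, cropping as needed to reach at least one frame per second. Open the pinhole to 2 or 3 Airy units to recover signal.

2. The cells are cold, which slows respiration and probably reduces flashing. Borrow a stage heater, ideally with an objective warmer, and allow 15 minutes at 37°C.

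3. If your medium is bicarbonate buffered, it is turning alkaline without CO2. Switch to imaging medium with 20 mM HEPES at pH 7.4.

Book one short session and record the same parental fields with slow and fast settings, keeping laser power low, then repeat fast imaging on a warmed dish. That separates sampling from temperature. For the knockouts, also plot whole-cell intensity, because their fused networks can flash as one unit, which in a single frame is easily dismissed as flicker.

If warm, rapidly imaged parentals are still quiet, test for mycoplasma and thaw both lines. Either way, leave these three sessions out of your genotype comparison.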